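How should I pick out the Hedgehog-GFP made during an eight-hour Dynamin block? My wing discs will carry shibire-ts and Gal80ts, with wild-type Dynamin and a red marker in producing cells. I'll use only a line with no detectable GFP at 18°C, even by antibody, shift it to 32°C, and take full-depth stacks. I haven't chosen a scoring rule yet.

Best answer: People often worry that shibire-ts will disturb the producing cells, but you've rescued those. The subtler issue is assigning an age to molecules from a single final image. That goes wrong when labelled material predates the treatment and gets counted as recent. With constitutive Hedgehog, such a reserve, or the extra dose it brings, probably explains why the block produces basal accumulation instead of the apically biased puncta of new protein.

Your discs have no such reserve, because tagged protein is undetectable until the shift that also starts the block. You can treat all the specific GFP signal as new, with no photobleaching or timer tag. Use ordinary particle detection: set intensity and volume thresholds on uninduced discs, starting with a minimum of 0.03 µm³, and count everything that passes throughout the stack.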